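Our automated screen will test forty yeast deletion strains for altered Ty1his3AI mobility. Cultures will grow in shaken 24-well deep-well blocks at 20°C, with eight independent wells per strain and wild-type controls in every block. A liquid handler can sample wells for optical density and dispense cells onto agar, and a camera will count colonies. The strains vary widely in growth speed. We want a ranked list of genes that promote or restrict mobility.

A single endpoint for every block could rank strains by growth speed instead of mobility. Wells that reach early stationary phase can show apparent rates roughly sixfold below their mid-exponential values. Letting every well saturate need not equalize the bias, and a recovery passage at 30°C lowers the His+ fraction as cells double. We will therefore plate wells individually, during exponential growth, after matched doublings.

1. We will record pilot growth curves in the actual blocks, calibrate optical density against viable counts for each strain, and choose a target that is exponential for all, provisionally 10⁷ cells/mL.

2. We will prepare starters at 30°C, seed wells at 5,000 cells/mL, confirm viable inocula, and move the blocks to 20°C.

3. We will calculate g = log2(final/initial viable density), about eleven, and book the robot for each strain at lag + g × doubling time.

4. Measured density will trigger harvest. Cells will go directly onto histidine-free and rich agar, without outgrowth. Strains yielding too few colonies will be repeated in larger volumes at the same endpoint.

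5. We will divide His+ counts by viable counts, correcting for dilution. Wells that overshoot into slowing growth or complete dissimilar doublings will be rerun.

6. We will rank fluctuation estimates relative to wild type and list phase and doublings beside them. They will be labeled apparent rates because the estimator assumes equal fitness of marked and unmarked cells.

7. We will retest hits at a second density and measure their frequencies before (f0) and after (f1) a separate 30°C regrowth. Retention per doubling is w = (f1/f0)^(1/g), with regrowth doublings taken from colony-forming units. Hits whose w differs from wild type will be flagged, since unequal loss can imitate altered mobility.

The cause of the loss is unproven, and its size may vary with background, so we will apply no fixed correction factor.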